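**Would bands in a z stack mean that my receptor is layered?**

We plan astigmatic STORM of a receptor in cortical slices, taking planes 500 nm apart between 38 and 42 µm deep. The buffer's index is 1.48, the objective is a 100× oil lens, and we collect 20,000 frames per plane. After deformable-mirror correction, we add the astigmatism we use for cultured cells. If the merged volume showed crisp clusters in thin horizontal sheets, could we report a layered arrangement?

**Best answer**

Look at where your height code was established and where you intend to use it. A readout that turns image shape into position depends on the shape responding as strongly in the specimen as it did during calibration. If the response weakens, everything gets assigned too close to the centre of the measuring range.

Your range is centred on each focal plane in turn. At 40 µm, even the small mismatch between oil and your buffer leaves higher-order spherical aberration after correction, and this suppresses ellipticity. Each plane's molecules collapse towards its middle, so an even distribution can become sheets with gaps between them. You couldn't claim layers from that, especially at one sheet per plane. Crisp lateral detail says nothing about z, and recalibrating won't restore the lost sensitivity.

You need stronger astigmatism at that depth than in cultured cells. Take your coverslip curve of wx − wy against z as the target. Simulate the point spread function at your depths, remove only the modes your mirror handles, and fit trial amplitudes with your own localization software until the curve matches. Acquire overlapping planes with those amplitudes, and correct drift and focal shift. Before interpreting any bands, confirm that clusters seen in adjacent planes coincide and that the bands stay put when you offset the planes by 250 nm.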